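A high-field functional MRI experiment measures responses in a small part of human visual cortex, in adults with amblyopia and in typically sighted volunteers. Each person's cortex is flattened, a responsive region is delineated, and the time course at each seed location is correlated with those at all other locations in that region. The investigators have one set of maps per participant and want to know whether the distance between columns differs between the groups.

The usual approach takes the wavelength with the strongest wavelet response and compares groups. Its flaw is that a strongest response exists even when nothing repeats.

Write the measured map as C(x) = M(x)[b + p(x) + n(x)]. Here M is one inside the region and zero outside, b is shared correlation, p is any columnar pattern, and n is noise. The wavelet transform W is linear, so

W[C] = bW[M] + W[Mp] + W[Mn].

A zero-mean wavelet ignores an endless constant, but M has edges, so W[M] is not zero. When the first term dominates, the wavelength maximizing |W[C]| approaches the one maximizing |W[M]|. That value depends on the region and the fit settings, so similar regions give similar answers. Setting p and n to zero isolates it, which leads to the procedure.

1. Look for evidence of p in broadly filtered maps, namely repeating patches and correlation that dips and rebounds with distance. Narrow filtering can manufacture both.
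2. Fit Morlet wavelets, for example with k = 7 and 24 orientations, in fine steps bracketing the expected spacing. Average the best local wavelengths over seeds to obtain L for each person.
3. Fit that person's constant-filled region identically to obtain L₀. This is the essential reference. Mean subtraction erases it, in which case use a smooth, nonperiodic decay with matched noise.
4. Calculate d = L − L₀. For each group of N people, report mean L, mean L₀ and the interval mean(d) ± t × SD(d)/√N, where t is the two-sided 95% critical value with N − 1 degrees of freedom.
5. Apply the doubtful group's masks to clearly columnar maps, checking that their spacing survives.
6. Interpret a group difference as spacing only if both groups have repeating patches and intervals excluding zero.

Otherwise, spacing remains unestablished for the failing group under this stimulus. The equation shows why absence does not follow: p may be swamped by b, or its wavelength may equal L₀.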